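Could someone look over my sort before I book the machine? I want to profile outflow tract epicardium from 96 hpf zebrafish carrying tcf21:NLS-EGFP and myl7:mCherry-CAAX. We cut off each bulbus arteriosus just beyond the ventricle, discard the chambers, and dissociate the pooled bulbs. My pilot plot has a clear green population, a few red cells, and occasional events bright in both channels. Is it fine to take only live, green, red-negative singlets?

Yes, that gate suits your preparation, because you discard the chambers before making the suspension.

Rejecting red events causes trouble when people start with whole hearts of this line and age and want the ventricle represented. Part of the ventricular epicardium has weak mCherry signal. A red-negative gate loses those cells and probably leaves too large a share from the outflow tract. Those users need to find the double-positive cells by confocal imaging and retain the epicardial ones.

Your tube has essentially no ventricular epicardium to lose, and the outflow tract is your intended target. The few red cells are probably muscle carried over from the cut edge. Events bright in both colors may well be green cells attached to that muscle, so excluding them is sensible.

Place your boundaries using nonfluorescent and single-color controls, then collect as you proposed. Afterward, confirm that postnb, wt1a and aldh1a2 are enriched and sarcomeric transcripts are low relative to cardiomyocytes. Label the sample as tcf21-positive outflow tract epicardium.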